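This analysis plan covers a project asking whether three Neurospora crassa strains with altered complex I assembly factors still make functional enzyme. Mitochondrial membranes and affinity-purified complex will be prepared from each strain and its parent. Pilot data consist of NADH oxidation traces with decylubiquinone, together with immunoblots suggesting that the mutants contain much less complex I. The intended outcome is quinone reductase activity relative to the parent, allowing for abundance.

Traces of this kind arise from every enzyme in the sample that passes electrons from NADH to quinone. Neurospora has alternative dehydrogenases of the NDH2 type, which piericidin A does not block, so a strain with nonfunctional complex I can appear active and resistant. In Yarrowia, NDH2 can persist even through affinity and size-exclusion columns. Whether it does so here is uncertain, and blanks or a fixed correction cannot settle that. All primary rates will therefore use deamino-NADH (dNADH), a substrate for complex I that NDH2 largely ignores.

1. Purified samples will be examined by SDS-PAGE for extra bands around 60 kDa, with candidates identified by mass spectrometry.
2. Reactions at 32 °C will contain 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS, 200 µM decylubiquinone and 0.5 µg/mL purified enzyme. Membrane loading will be adjusted to give linear traces.
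3. Every preparation will be tested with 200 µM dNADH and separately with 200 µM NADH, each with and without 1 µM piericidin. Insensitive activity confined to NADH will be taken as evidence of NDH2.
4. The absolute slope of A340 minus A380 per minute will be divided by the product of 4.81 mM⁻¹ cm⁻¹, path length in cm and protein in mg/mL, yielding µmol/min/mg.
5. The inhibited parental dNADH rate will define background, separately for membranes and purified enzyme. Mutants that match it and do not respond to piericidin will be scored as having no detectable activity. Inhibited rates clearly above it will prompt a titration.
6. Abundance will be measured with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide at A400 minus A450 (3.16 mM⁻¹ cm⁻¹), including piericidin and, for membranes, alamethicin.
7. Abundance will be tabulated separately, and only rates clearly exceeding background will be normalized. At one-fifth of parental content, normalization would inflate background fivefold and suggest function where none was detected.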